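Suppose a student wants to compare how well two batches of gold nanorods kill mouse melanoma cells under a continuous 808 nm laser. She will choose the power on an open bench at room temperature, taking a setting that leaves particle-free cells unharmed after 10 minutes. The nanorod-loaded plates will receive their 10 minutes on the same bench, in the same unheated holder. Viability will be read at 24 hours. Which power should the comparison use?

Most people would simply keep the bench setting, and here they would be right. Trouble arises when a power chosen at room temperature is delivered at 37 °C, where it injures some mouse melanoma and glioma cultures even without particles. That move calls for a fresh particle-free titration in the warm setup. This student, however, selects the power and treats her cells at one temperature, in one holder, for the same time, so her titration already describes the treatment conditions. She should include the usual laser-only wells and compare both batches at the bench power.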